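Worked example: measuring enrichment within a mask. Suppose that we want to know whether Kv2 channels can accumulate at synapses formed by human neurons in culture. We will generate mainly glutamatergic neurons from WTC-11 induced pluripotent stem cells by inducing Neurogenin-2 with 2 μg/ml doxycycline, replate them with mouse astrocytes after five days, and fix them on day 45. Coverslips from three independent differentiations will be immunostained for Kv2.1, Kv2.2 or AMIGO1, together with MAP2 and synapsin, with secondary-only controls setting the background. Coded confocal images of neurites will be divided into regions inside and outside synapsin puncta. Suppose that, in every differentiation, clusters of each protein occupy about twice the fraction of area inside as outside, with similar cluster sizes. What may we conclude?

A mask divides each neurite image into synaptic and nonsynaptic territory, and expressing cluster area as a fraction of each corrects for their unequal sizes. Clusters placed without regard to synapses would give a ratio near one. A ratio of two, with similar cluster sizes, means roughly twice as many clusters per unit area within synapsin puncta.

We might wonder whether this pattern is peculiar to WTC-11 cells or to Neurogenin-2 induction. That would matter if we were claiming the same enrichment for all human neurons, but we asked whether it can occur in culture, and one reproducible preparation is enough to answer that. The inside and outside regions also share the same genotype and induction, and the result holds across three differentiations.

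We may conclude that Kv2.1, Kv2.2 and their auxiliary subunit AMIGO1 can accumulate at synaptic sites in cultured human neurons. In these day 45 cultures, clusters of each are enriched about twofold at synapsin-marked sites relative to the rest of the neurite.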